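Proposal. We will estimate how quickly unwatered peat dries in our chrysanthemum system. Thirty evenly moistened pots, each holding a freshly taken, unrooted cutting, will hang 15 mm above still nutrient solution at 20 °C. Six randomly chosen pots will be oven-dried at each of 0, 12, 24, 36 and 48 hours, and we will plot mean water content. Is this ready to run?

Review. An absorbent body hanging so near a liquid is isolated only while nothing bridges the space. Wet strands lying together can carry liquid across by capillary action. Under established chrysanthemums, three bundled roots can hold peat above 70% water by volume while unconnected pots dry, which makes a single mean misleading.

That requires roots long enough to leave the pot and reach the solution. These cuttings start with none, and cannot grow them through the peat and across the gap in two days. Every pot will therefore remain unconnected throughout, and random samples will describe one drying population.

Run it as written. Calculate percent water as 100 × grams lost in the oven / pot volume in cubic centimetres, and plot the mean and spread over the 48 hours.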